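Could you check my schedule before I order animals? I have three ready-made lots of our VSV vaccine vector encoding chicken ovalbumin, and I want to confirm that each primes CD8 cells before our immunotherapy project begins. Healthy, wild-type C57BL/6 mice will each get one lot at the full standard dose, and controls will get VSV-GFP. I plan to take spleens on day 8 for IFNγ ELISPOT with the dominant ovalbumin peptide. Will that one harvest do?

Yes, keep day 8. An early harvest can mislead when VSV carries a self-antigen in tumor-bearing mice, especially at a reduced dose within a pool, because that response may only become detectable weeks later. Ovalbumin is foreign to your mice, and they have no tumor, so expect a brisk response within the usual 7 to 10 days. Plate the cells as planned, subtract unstimulated spots, express the counts per million cells, and compare each lot with the VSV-GFP group harvested alongside it. Accept the lots that clearly exceed that control.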